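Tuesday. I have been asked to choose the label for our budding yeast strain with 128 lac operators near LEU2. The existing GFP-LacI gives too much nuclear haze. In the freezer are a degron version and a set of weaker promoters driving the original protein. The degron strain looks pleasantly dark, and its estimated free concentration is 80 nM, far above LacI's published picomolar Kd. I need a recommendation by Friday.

That concentration does not tell me the array is full. LacI lets go slowly, so destroying bound molecules could be the main way sites empty. With degradation added to dissociation, Kd,app = (koff + kdeg)/kon. I could lose around tenfold in spot brightness at the same haze, far more than GFP maturation would explain. I will start with stable protein and weak promoters, preferably with C-terminal GFP and symmetric operators.

I will image each variant across expression levels at fixed settings, with unlabelled controls, and integrate background-subtracted spots and surrounding rings. Taking the spot plateau as 256 molecules, I get free concentration from C = 256 × (ring/plateau)/(ring area × depth of field × Avogadro's number). Then I fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), with n free, and pick the lowest expression near saturation. If everything is saturated, I only have an upper bound on Kd,app.

The degron might also obstruct binding directly, so I will measure its penalty at matched background instead of deriving it from half-life.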